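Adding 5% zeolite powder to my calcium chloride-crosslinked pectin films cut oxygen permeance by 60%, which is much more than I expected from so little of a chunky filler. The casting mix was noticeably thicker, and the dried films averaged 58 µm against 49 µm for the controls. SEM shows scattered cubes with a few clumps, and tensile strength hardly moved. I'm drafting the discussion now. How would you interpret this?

Your best interpretation is that the zeolite changed the pectin matrix. Thickness explains only a 16% drop in permeance, leaving permeability about 53% lower, while tortuosity from so few cubes should give under 10%.

I would consider three explanations, likeliest first:

- The zeolite altered pH and ion balance. Calcium chloride can lower the mix to around pectin's pKa of 3.5, where only half the carboxyl groups are ionised and able to bind calcium. Sodium zeolites raise pH, ionising more of them, and exchange sodium for calcium. This could explain the thicker mix, though unchanged strength neither supports nor excludes extra crosslinking. The link between pH and barrier is uncertain, so compare the pH of both mixes, then cast a pH-matched control. Also try equimolar calcium propionate or acetate in place of chloride, since these raise pH and may give part of the gain without filler.
- The matrix was less plasticised by water during testing. Zeolite adsorbs water, and pectin's barrier is very sensitive to moisture. Retest both films after conditioning to constant mass at the test humidity.
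- The controls had pinholes that the thicker mix avoided. Scattered or unusually high control values would suggest this, so repeat with degassed, thickness-matched films.

Check a cross-section too, because protruding clumps can inflate micrometer readings, and a settled particle layer could be missed from above.

For now, you could write: "Zeolite reduced thickness-normalised oxygen permeability by approximately 53%, exceeding the reduction expected from tortuosity alone. Together with the apparent increase in casting viscosity, this suggests modification of the pectin matrix, possibly through a higher pH favouring calcium crosslinking, or changes in ion distribution or hydration."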